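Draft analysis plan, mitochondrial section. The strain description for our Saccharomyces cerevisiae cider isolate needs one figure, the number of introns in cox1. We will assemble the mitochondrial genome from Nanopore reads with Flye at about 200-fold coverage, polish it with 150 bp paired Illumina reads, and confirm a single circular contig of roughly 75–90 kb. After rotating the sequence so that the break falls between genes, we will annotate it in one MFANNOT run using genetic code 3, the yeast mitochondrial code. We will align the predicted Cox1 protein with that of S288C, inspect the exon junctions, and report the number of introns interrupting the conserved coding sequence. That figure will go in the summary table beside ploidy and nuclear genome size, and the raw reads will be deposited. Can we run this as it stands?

The count could go wrong if the assembly lost part of cox1. In S288C the gene spans about 13 kb and has seven introns, each roughly 1 to 2.5 kb long. At 200-fold Nanopore coverage, many reads should cross every intron with both flanks, and even a fivefold local dip would leave 40. The total contig length wouldn't reveal one missing intron, but at that depth I see no reason for the consensus to omit one.

AT-rich homopolymers may retain errors where short reads map poorly. Those errors are typically a base or two, however, against around a thousand for an intron. An exonic frameshift might split an annotation, but it would show in the protein alignment and wouldn't pass for an intron when the junction is inspected.

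Could MFANNOT miss a small exon and merge two introns? That is the most plausible way to be off by one, since some cox1 exons are only a few dozen bases long. But losing even 24 bases removes eight residues from a protein of about 534 that should be nearly identical to the S288C version, leaving an obvious gap. An intronic maturase reading frame mistaken for an exon would leave an equally obvious insertion. The planned alignment catches both, so a second annotator would add little.

A cider isolate may well have different introns from S288C, but comparing spliced proteins doesn't force the reference count onto it. Code 3 is correct, rotation keeps the gene in one piece, and counting interruptions of the coding sequence avoids ambiguity over nested elements. A mixture of mitochondrial types is unlikely to persist in an isolate, because yeast typically sorts them out within a few tens of divisions.

I'm confident that the errors large enough to change this integer are ones the plan already exposes. I would run it as it stands.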